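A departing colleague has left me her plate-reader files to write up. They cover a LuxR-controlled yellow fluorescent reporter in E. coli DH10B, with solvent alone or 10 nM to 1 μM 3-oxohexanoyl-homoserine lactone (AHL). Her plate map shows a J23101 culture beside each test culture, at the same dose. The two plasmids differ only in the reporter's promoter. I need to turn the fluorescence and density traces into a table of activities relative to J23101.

If only the promoter differs, her reference carries LuxR too, and most of those wells received AHL. That combination can repress J23101. I'd expect a smaller effect here than at tens of micromolar, but losing even a fifth would inflate my values by a quarter. Dividing neighboring wells could also bend the curve, since the loss can change with dose.

So only her solvent wells qualify as my reference. They still carry the LuxR burden, which I want. I'll subtract backgrounds, average S = (dF/dt)/OD through exponential phase, and divide every test value by that single J23101 value. My caption will specify LuxR present and AHL absent.

The dosed reference wells can tell me how much activity was lost, through r = 1 − S(dosed)/S(solvent). Little is known about how widely this happens, so I won't assume a size, and normal growth curves won't settle it. If I see a drop, I'll rerun J23101 with and without LuxR beside PlacIQ. Specific repression should need both LuxR and AHL and leave PlacIQ steady.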